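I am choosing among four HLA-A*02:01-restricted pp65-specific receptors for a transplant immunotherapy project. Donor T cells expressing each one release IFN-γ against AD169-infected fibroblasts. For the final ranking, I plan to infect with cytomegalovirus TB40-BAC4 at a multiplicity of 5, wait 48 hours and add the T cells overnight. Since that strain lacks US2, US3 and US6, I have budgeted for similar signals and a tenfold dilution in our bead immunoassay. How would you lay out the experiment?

Run a pilot first, because all four receptors could read at background on that schedule. TB40-BAC4 still has US11, to which HLA-A*02:01 is sensitive. Your AD169 signals probably depend on an unusually large delivery of pp65, presented before evasion sets in. With less antigen, recognition can disappear altogether, and IFN-γ treatment before or after infection may not restore it.

1. Choose fibroblasts carrying both HLA-A*02:01 and HLA-C*07:02. The latter largely resists US11, and HLA-C*07:01 is no replacement.
2. From that line, prepare uninfected, peptide-loaded, AD169-infected and TB40-BAC4-infected targets.
3. Run an HLA-C*07:02-restricted IE-1 clone beside your cells. To boost its response, give targets 300 U/mL IFN-γ for 72 hours before infection, and wash before adding any T cells.
4. Keep your 48-hour arm, but measure its TB40-BAC4 supernatants undiluted. Use serial dilutions for the positive controls.
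5. Add an arm in which T cells go in at infection, and sample at 24 and 48 hours. Engineered pp65-specific cells can respond clearly in continuous co-culture, with higher-avidity receptors doing better, so measure these samples both neat and diluted.
6. Using one virus stock, compare multiplicities of 0.1, 1 and 5 on each schedule. Change timing, dose and effectors one at a time, since earlier addition alone may not be enough.
7. Score every condition as (infected − uninfected) / (peptide-loaded − uninfected).

A score near zero, with good peptide and HLA-C responses, suggests that the epitope is poorly displayed and gives you no basis for rejecting a receptor. If both specificities respond only to peptide, check infection by IE-1 staining. You could assign the loss to US11 only with a matched virus lacking it.

The evidence for this loss covers few conditions, and other groups' results are mixed. Let your pilot identify a condition with a measurable response, then rank the receptors there.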